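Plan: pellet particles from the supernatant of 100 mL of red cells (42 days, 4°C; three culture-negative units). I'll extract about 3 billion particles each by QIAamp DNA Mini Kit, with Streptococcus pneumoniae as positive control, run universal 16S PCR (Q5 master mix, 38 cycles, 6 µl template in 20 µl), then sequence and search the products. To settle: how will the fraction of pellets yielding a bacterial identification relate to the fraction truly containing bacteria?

I picture what reaches the tube. After 42 cold days, the red cells have shed abundant vesicles, so three billion particles could contain no bacterial genome at all. Meanwhile, a stray bacterial DNA fragment in the column, water or master mix meets universal primers with almost no competing target. Thirty-eight cycles offer up to roughly 300 billion-fold amplification, enough to turn tens of copies into a sequenceable product. Such reagent contamination is common, and the pneumococcal control adds a carryover source while showing only that the assay works.

A real bacterium might instead resist lysis and be missed. However, culture-negative units are unlikely to hold many, so this should matter far less than the background.

I expect the fraction yielding an identification to exceed the true fraction, possibly reaching three of three when none contains bacteria. Likely matches include water or skin organisms such as Ralstonia, Pseudomonas or Cutibacterium, although mixed products may give unreadable Sanger traces. I would carry buffer blanks through pelleting and extraction, add no-template controls, and sequence their products too. I would believe only sequences clearly above blank levels by quantitative PCR, and seek microscopy or further culture before claiming intact bacteria.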